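In unfixed, previously frozen human cerebellum, a month of Golgi-Cox impregnation at room temperature reveals only about a quarter as many neurons as impregnation near 0 °C. At 37 °C, dendritic spines barely stain. The usual warm incubation therefore misleads: a few long dendrites can suggest that the stain has worked, while many neurons and spines stay invisible.

One possible cause is autolysis, since thawed brain digests itself quickly in saline at 37 °C and much more slowly on ice. However, the staining solution is itself a fixative, and temperature may instead change how the deposits form. Cold helps this tissue either way.

For neuron and spine counts, stain in ice water. The costs are a month's wait and a maximum visible dendritic reach roughly 15% shorter than at room temperature and 30% shorter than at 37 °C.

1. Thaw the tissue and trim it into 3 mm slabs.
2. Immerse them in 1% potassium dichromate, 1% potassium chromate and 1% mercuric chloride, handling the solution as toxic.
3. Keep the jar in an ice-water bath in darkness. Staining at 4 °C gives about a fifth fewer neurons.
4. Replace the solution on days 1, 8, 15, 22 and 28.
5. Remove the slabs on day 30. Stopping at day 15 gives similar neuron counts but fewer spines and branches.

The gain is established for frozen, unfixed human cerebellum under light microscopy, against month-long warm incubations rather than the usual two weeks. Silver nitrate recipes stain mainly vessels in the cold. Frontal lobe stains with cold Golgi-Cox, but the gain may not hold there, in other regions or species, or in fresh or fixed tissue.

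For those tissues, or before abandoning a shorter warm protocol that works, compare a few pairs of adjacent slabs from one brain. Stain one of each pair in ice water for 30 days and the other your usual way. Score neurons, spine density and reach blind, at matched depth. Switch if cold reveals clearly more with sufficient reach. Otherwise, keep your protocol if it stains well. If both stain poorly, examine tissue quality and reagents. This shows which protocol works better, not why.

Stay warm if you need the longest reach of a few cells, already get enough well-filled, spiny neurons, or are completing a comparison whose other samples were stained warm. Otherwise, impregnate frozen, unfixed human cerebellum in ice water for 30 days.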